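It would be easy to label a mouse that freezes little as a poor learner. Yet C57BL/6J mice that watch others receive tones and shocks learn that fear less well if housed alone from the day before watching. Why is unknown. More generally, an apparent lack of ability may reflect how the subject was kept before anyone tested it.

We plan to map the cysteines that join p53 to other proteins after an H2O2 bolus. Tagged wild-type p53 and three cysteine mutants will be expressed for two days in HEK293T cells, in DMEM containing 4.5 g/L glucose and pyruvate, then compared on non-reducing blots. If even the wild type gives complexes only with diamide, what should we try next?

Here the seemingly poor learner is wild-type p53, and its living quarters are two days of sugary medium. The mice cannot tell us which conditions are best, and in this case it is plenty that weakens the response. High glucose leaves almost no peroxide-induced complexes, probably because it powers their removal through NADPH. Every construct would look inactive, and the important cysteines would go unidentified.

Change the culture before changing the constructs. Grow the cells in 1 g/L glucose and deliver the bolus in that medium too. Blaming pyruvate and treating in PBS does not bring the signal back. Limited evidence indicates that low glucose lifts wild-type complexes to about the diamide level. Test overnight and several days of adaptation, with untreated controls in both media, and compare the mutants once the wild type responds.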